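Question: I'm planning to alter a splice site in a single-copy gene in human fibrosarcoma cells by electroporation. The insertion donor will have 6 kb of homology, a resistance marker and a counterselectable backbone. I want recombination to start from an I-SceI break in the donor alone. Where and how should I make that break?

Best answer: You need ends in the nucleus, but making them any earlier probably gives degradation a head start. If you take the obvious route and digest in a tube, your donor spends the whole delivery exposed, and you could screen thousands of colonies for nothing.

The mechanism is unproven, but in one fibrosarcoma line circles cleaved inside the cell give 2.5 to 3 times as many resistant colonies as pre-cut DNA, and only they are known to yield targeted clones.

Mix 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Position the site roughly 1 kb from the splice edit, with homology on both sides. Sparse evidence favours about 1.2 kb over a few hundred bases, and says nothing about greater distances. Verify both junctions, loss of the original locus product and the edit itself, then counterselect to resolve the duplication and sequence again.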